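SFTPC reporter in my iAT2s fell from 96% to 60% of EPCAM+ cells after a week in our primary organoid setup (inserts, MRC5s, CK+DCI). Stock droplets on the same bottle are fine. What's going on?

Most likely it's the MRC5s. Primary AT2s need them in CK+DCI, but in established iAT2s they can lower SFTPC and NKX2-1 within a week and push a subset into a KRT17-positive, KRT5-negative transitional state. Healthy stocks largely clear the medium and the line. The insert is the other suspect, since feeding only from below, a different gel concentration and MRC5 consumption can all change the cells' exposure to CK+DCI.

First check that the negatives are really epithelial, using tight live and singlet gates and an MRC5-only control. Then sort reporter-positive and negative cells for qPCR of SFTPC, NKX2-1, KRT17, KRT5, TP63 and AGER. KRT17 without KRT5 supports a transitional shift, KRT5 with TP63 a basal one, and AGER AT1-like differentiation. Lower NKX2-1 fits the fibroblast effect, while complete loss suggests drift from lung identity.

Lines may differ, so compare droplets and inserts, each with and without MRC5s, and read them at days 3 and 7. If the drop follows the insert, match your stock Matrigel concentration and feed daily, including from above.

If you only need stable iAT2s, stay feeder-free, even when comparing them with primary organoids. Match medium and confluence instead, plating iAT2s about 7 days and primary cells about 21 days before a shared harvest, and report the differences in feeders and timing. If you need fibroblast signals, try fewer MRC5s, plating them beneath the insert, a shorter co-culture or a TGF-beta inhibitor such as 10 µM SB431542. None is a sure fix, so recheck SFTPC and KRT17.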